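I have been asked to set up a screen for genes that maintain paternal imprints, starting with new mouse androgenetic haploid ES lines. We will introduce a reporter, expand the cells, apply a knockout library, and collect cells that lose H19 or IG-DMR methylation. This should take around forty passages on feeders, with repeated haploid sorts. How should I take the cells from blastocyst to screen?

I am looking for the loss of a mark after a long period of culture, so the culture itself must not remove it. The tempting course is to stay with whatever gets the lines growing. But what cells need briefly at the outset may harm them over many divisions, without any early warning.

For these lines, that ingredient is probably serum. Left in it, they gradually lose methylation at both differentially methylated regions, even with the Src and GSK3 inhibitors of a2i. My collection would fill with cells that had lost their imprints regardless of the knockout they carried, burying real hits among false ones. Yet I cannot simply exclude serum, because outgrowths that never receive it fail to passage.

So serum will be the temporary component, and a2i/LIF the permanent one. I will plate zona-free blastocysts in supplemented DMEM with 15% fetal bovine serum, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. By the second passage I will switch to serum-free N2B27 with identical inhibitors and LIF, and never switch back. Reporter insertion and screening will both happen in that medium, and the library will go only into a reporter clone confirmed as highly methylated at both regions.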